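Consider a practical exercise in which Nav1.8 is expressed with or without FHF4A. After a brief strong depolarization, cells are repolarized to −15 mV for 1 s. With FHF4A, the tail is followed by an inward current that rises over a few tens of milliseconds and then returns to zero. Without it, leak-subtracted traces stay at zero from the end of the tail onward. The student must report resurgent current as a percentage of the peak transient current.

A broad peak search is reliable when only one current follows the tail. It becomes misleading in Nav1.9, where FHF-mediated resurgence peaks at about 2 ms and is followed by a slowly growing, sustained current that also occurs without FHF. That later component is probably window current, and it forces the analyst to measure within a short early interval.

In this exercise, cells lacking FHF4A carry no current after the tail, so there is no such component to exclude. The delayed current depends on the factor and decays, as resurgent current should. Its leisurely rise is normal for Nav1.8, in which the peak comes roughly 10–45 ms after repolarization.

Proceed with the ordinary measurement. Skip the tail, locate the largest leak-subtracted inward current in the remainder of the step, divide by the same cell's peak transient current, and multiply by 100. Treat the control cells identically and summarize each group. No late-current correction is needed, and restricting the search to the first few milliseconds would simply miss the true peak.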